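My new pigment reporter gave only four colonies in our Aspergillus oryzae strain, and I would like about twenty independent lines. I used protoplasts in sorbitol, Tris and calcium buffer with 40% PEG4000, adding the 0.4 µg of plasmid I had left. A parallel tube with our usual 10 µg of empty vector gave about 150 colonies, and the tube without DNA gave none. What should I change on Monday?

Prepare more plasmid and repeat your usual protocol. The buffer sugar can cause near-total failure when a recipe is borrowed for a fungus in which it has never worked, and that calls for comparing sugars by transformant count. Your empty vector, however, transformed these protoplasts well in the same solutions, so keep the sorbitol. You used one twenty-fifth as much reporter DNA, and four colonies is roughly in proportion. Use 10 µg, include both controls again, then purify the colonies and confirm the insert by PCR.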